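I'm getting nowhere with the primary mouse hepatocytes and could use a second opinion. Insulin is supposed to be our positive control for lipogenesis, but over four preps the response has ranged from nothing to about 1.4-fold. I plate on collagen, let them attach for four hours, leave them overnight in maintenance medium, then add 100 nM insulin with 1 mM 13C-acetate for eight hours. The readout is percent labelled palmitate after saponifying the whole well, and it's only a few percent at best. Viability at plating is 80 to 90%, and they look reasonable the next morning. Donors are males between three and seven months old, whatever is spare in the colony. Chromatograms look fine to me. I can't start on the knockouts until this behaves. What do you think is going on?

My first suspect is the maintenance medium. Many recipes contain insulin, and ITS supplies roughly 1 to 2 µM, so your controls may already be fully stimulated. After attachment, wash twice and leave the cells overnight in serum-free medium with 5 mM glucose, 10 to 100 nM dexamethasone and no more than 1 nM insulin. Omit insulin from the controls the next day.

Next is the stimulation itself. Much of insulin's effect requires new lipogenic enzymes, so eight hours is early, and full induction needs glucose too. Try 100 nM insulin with 25 mM glucose for 18 to 24 hours, adding acetate for the last four to six. Leave out fatty acid supplements, which suppress synthesis.

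The donors probably explain some of the scatter. Males of three to seven months differ in liver fat and insulin sensitivity, and stored palmitate dilutes your label. Use chow-fed mice of 8 to 12 weeks, perfused at the same time of day. A few percent labelling is reasonable for a whole well, but add a C17:0 internal standard, correct for natural abundance and report labelled palmitate per mg protein. If the corrected signal approaches the scatter among unlabelled wells, use 14C-acetate and count the fatty acid fraction, since stored fat doesn't obscure the counts.

You can separate these possibilities in one prep. Compare your current overnight medium with the low-insulin version, each with and without insulin, in triplicate under both stimulation schedules. Include high glucose alone to isolate insulin's contribution. In spare wells, measure phospho-Akt at 15 minutes and Srebf1c and Fasn mRNA at eight hours. High basal phospho-Akt suggests insulin carryover, while low signal that fails to rise points to the cells or the insulin stock, so try a fresh vial first.

If the transcripts rise but labelling doesn't, switch to 5% deuterated water, which reports synthesis from all carbon sources. If the insulin response remains modest, as it often does in mouse hepatocytes, 1 µM T0901317 for 24 hours is a more dependable positive control and would let you start on the knockouts, unless they affect LXR or SREBP-1c.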